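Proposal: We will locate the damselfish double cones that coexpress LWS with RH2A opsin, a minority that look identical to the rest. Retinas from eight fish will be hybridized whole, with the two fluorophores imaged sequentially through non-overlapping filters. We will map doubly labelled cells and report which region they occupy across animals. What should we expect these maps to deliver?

Review: Bleed-through is the familiar objection to coexpression, but your separate imaging channels address it.

The plan does read a distribution from heavily processed material, where insecure components can vanish and pass for natural gaps. A small RNA, for example, can leave its ribosome during centrifugation and appear never to have bound. Hybridization probably costs retinas some cones, so when an opsin marks a recognizable cone type, one identifies that type by labelling and counts it in an unhybridized eye.

Your cells, though, look exactly like their neighbours, and an unlabelled retina could not reveal them. For such a subset, direct mapping in several fish is the appropriate method. If the population is localized, expect it to appear in the same region across animals, although absolute densities will probably be low. Proceed as written, and report any recurring region, plotting individual positions if the cells prove very rare or scattered.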